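Mice carrying a green protein that cannot sense calcium can still show an apparent burst of brain activity when they run. I've been reading why: blood absorbs light beneath the cleared skull, and constricting vessels possibly brighten the image. I take from this that anything affecting my wavelengths can impersonate my target.

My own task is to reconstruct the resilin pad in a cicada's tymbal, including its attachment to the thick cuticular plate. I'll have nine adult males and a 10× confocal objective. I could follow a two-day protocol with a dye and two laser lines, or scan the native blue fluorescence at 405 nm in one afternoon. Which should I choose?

The pad is my neural signal, and the plate could be my blood, though it would interfere by emitting. If it glows blue, I'll draw the pad too large and misplace its attachment. I only suspect this for cicadas, but in adult froghopper and planthopper arches, cuticle does fluoresce at 405 nm, and autofluorescence doesn't adequately distinguish it from resilin.

I'll spend the two days and borrow their stain, Acridine Orange at 0.01 mg/ml overnight. That means 488 nm excitation and 520–580 nm collection for resilin, with 405 nm and 410–465 nm for cuticle. As the dye isn't specific to resilin, I'll photograph the tymbals under wide-field ultraviolet first, and accept the reconstruction only if the stained pad matches.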